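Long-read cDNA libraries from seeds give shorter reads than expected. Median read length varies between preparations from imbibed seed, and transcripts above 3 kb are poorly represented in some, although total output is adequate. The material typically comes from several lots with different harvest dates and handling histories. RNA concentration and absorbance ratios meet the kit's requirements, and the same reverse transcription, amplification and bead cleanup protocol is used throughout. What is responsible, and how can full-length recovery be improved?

The likeliest cause is RNA that is already fragmented in some seed lots. RNA breaks during dry storage, faster in warm or humid conditions, and long transcripts are hit most often. Oligo(dT) priming then recovers only their 3' ends. Concentration and absorbance ratios can't detect this. Even a few months of warm, dry storage to release dormancy (afterripening) may lower RNA integrity in seed that germinates fully, so check each lot's storage temperature as well as its age.

Next comes damage or inhibitor carryover during extraction, since seed polysaccharides can impair reverse transcription despite acceptable ratios. PCR and bead cleanup also affect length, but with a fixed protocol they more probably exaggerate differences in usable input.

To separate these, run the existing RNAs on a Bioanalyzer or TapeStation, and group RIN, read length and 5' coverage of a few long, abundant transcripts by lot, storage history and extraction batch. Then extract a good and a poor lot side by side, adding long polyadenylated spike-in RNA, such as Lexogen's long SIRVs, before reverse transcription. If the spike is full length but seed transcripts remain short in the poor lot, the seed is responsible. If fresh extraction cures it, handling was at fault. A truncated spike in only some samples indicates inhibitors or RNase, while truncation even in water implicates the library protocol. A good RIN alone doesn't clear a sample, because rRNA can understate mRNA damage.

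For lot damage, use recent seed stored cool and dry, and match histories across comparisons. Longer imbibition allows new transcription and may help for annotation, though it changes the biology. Test it first, because integrity can stay low in imbibed seed that hasn't yet germinated. For extraction problems, grind frozen, use CTAB with lithium chloride precipitation followed by a column, and dissect out embryos if practical. For library bias, use the fewest PCR cycles that give enough material, often 10 to 14, allow about six minutes for extension, and try a 0.5 to 0.6 times bead ratio. Keep an unselected portion if you need quantification.

If the older or afterripened lots are essential, size selection above 2 to 3 kb will enrich surviving long molecules but cannot restore broken ones. In that case, build transcript models from your best lots and quantify all lots with rRNA-depleted short reads.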